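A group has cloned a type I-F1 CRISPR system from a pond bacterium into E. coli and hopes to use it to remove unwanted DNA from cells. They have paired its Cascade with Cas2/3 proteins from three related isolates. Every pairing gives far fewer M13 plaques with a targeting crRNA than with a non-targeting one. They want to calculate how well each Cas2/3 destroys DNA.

Start from how a plaque is lost. Cascade binds the target and then recruits Cas2/3 to degrade it. Write fold protection as P = B × D, where B is protection by Cascade alone and D is the further factor from Cas2/3. A non-targeting crRNA removes both, so that comparison yields only their product.

Type I-F1 Cascade can suppress M13 unaided. B may therefore equal P, leaving D near one for active and dead enzymes alike. This is known from one system, so measure B in yours by omitting Cas2/3.

Finding D requires a target for which binding is insufficient. Transform each strain with a multicopy plasmid bearing the PAM and a full-length, matched protospacer, and separately with a non-target plasmid. Plate dilutions with inducer, selecting for all plasmids, in at least three independent experiments. Then calculate:

I = non-target colonies per µg ÷ target colonies per µg.

Cascade partly interferes here too, so:

D = I(complete system) ÷ I(Cascade alone).

Credit a Cas2/3 only when D exceeds one by clearly more than replicate scatter, and confirm degradation with purified proteins.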